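Weighing out arginine-rich calf histone is meant to deliver a known dose of histone H3. Yet related histones purify together and can make up most of the powder, so the balance overstates the H3 supplied, sometimes severalfold.

Similarly, counting the sequencing reads that fail to match a mammalian host is meant to reveal how much bacterial sequence has been collected. Host repeats also go unmatched and swell the count. Each method reports a sum as though it were one of its terms.

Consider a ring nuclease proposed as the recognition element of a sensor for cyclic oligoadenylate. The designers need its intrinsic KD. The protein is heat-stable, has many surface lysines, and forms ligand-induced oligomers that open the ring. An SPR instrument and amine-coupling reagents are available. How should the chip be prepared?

The sum here is the rate at which bound material is lost. If chemistry adds to that loss, simple release will be overestimated. Release is the wanted term, like H3 or bacterial sequence, and the escape of cleavage products is the extra one. Roughly,

apparent KD = (koff + f × kcat)/kon,

where f is the fraction of bound ligand in active oligomers. Dense coupling probably raises f. It can weaken apparent binding some fiftyfold, with no evident gain from stacking, so the designers might reject an excellent binder.

The extra term here can be reduced by spacing the molecules apart. Couple about six twofold dilutions, starting at 1 µM, and test each surface with native ligand and a non-cleavable analogue. Accept the native KD where further dilution stops lowering it, provided that the analogue agrees. If the signal fades first, report an upper bound and offer the analogue's value as a surrogate, noting that its modification may affect binding.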